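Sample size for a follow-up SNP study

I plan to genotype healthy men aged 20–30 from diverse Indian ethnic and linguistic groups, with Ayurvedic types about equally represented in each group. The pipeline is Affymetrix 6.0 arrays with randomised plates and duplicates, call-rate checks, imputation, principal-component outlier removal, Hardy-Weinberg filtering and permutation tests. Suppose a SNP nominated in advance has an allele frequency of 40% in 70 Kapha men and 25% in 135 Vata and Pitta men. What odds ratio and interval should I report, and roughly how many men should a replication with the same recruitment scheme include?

Your frequencies give odds of 0.40/0.60 against 0.25/0.75, so the allelic odds ratio is 2.0. With 140 and 270 chromosomes, the standard error of its logarithm is about 0.22.

Ancestry deserves a look, because Indian endogamous groups differ in allele frequency, and removing principal-component outliers does not erase those differences. To confound the result, however, ancestry must also track constitution type. Even a 20-point frequency difference between two ancestry clusters, combined with a 10-point imbalance in their representation, would shift the comparison by only 2 points, against your 15. Since you balance types within each group, the remaining bias should be small.

I also considered the handling. Extraction residues, uneven restriction digestion and plate-specific amplification can alter probe intensities and cause miscalls. To create this gap, they would have to miscall roughly 20 of the 140 Kapha alleles in one direction while sparing the other men. Nothing here treats Kapha DNA differently, and randomised plates, duplicates and call-rate checks make such an error unlikely.

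Report an allelic odds ratio of 2.0, with a 95% confidence interval of about 1.3 to 3.1 and p of roughly 0.002. As the SNP was nominated in advance, it needs no genome-wide correction. At two-sided 5% significance and the same one-to-two ratio, replicating a true odds ratio of 2.0 takes roughly 170 men for 80% power or 225 for 90%. I would recruit about 240, comprising 80 Kapha and 160 Vata or Pitta, to allow for exclusions. If you also want 80% power for a more modest odds ratio of 1.5, which your interval allows, you need roughly 500 analysable men.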